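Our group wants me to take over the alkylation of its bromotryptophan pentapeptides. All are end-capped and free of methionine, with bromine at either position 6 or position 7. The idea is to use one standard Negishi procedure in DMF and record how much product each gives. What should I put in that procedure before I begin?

I should not make neat DMF the standard. Such peptides often give little product when they dissolve poorly in it, and I could mistake that for unreactive sequences. DMSO dissolves them and improves coupling, probably because more peptide is in solution. Its ability to bind metals is no reason to leave it out. I will score coupled product itself, since conversion includes debromination. My procedure will specify anhydrous, argon-degassed solvent, starting with 3:2 DMF/DMSO for the 6-bromo compounds and neat DMSO for the 7-bromo compounds.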